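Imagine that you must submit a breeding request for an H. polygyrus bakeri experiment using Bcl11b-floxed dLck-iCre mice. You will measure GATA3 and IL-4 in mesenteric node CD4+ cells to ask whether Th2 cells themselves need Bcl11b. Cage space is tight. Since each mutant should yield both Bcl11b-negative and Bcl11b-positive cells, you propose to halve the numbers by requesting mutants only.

In these infected mice, cells that retain Bcl11b have a Th2 defect similar to that of cells that lose it.

**What would a mutant-only request miss?**

It would hide the shared impairment and wrongly suggest that Bcl11b has no intrinsic role. Budget for a separate, identically infected control group, ideally Cre-positive without floxed alleles, and compare the retaining cells with theirs.

**Which other animals does the question require?**

For mixed marrow chimeras, you need CD45.2 mutant donors, CD45.1/CD45.2 Cre-negative floxed donors and CD45.1 recipients. Schedule lethal irradiation and a 1:1 graft at least eight weeks ahead of infection. You will exclude recipient cells and compare the donors for the percentage of CD4+ T cells that are GATA3+ IL-4+.

**Can you count on the extra mice paying off?**

The chimera does reveal the defect in this system, where mutant cells have less GATA3 and IL-4 than control cells beside them. It does not promise a fully normal control donor response, but you need only responding controls that the mutants trail. Request the controls, donors and recipients together.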